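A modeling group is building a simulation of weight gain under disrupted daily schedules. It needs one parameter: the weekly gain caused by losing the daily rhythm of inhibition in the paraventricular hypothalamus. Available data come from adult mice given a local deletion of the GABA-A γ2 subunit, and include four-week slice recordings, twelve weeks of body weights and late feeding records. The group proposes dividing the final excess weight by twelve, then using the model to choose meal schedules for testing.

Start with what generates the excess weight. Deletion removes the subunit's rhythm, lowers average inhibition and can kill neurons. As rough bookkeeping, write D = R + M + L, where D is the observed excess and the other terms represent lost rhythm, altered mean inhibition and lesion. They may also interact. The model needs R, but the proposal uses D.

Early recordings cannot set L to zero. Cells that look cleanly disinhibited at four weeks can be dying by eight to twelve, and a lesion here itself causes obesity and flattened feeding rhythms. The evidence is largely qualitative, and the share of weight gain due to cell death is unknown, so there is no correction factor. The design must remove the unwanted terms.

1. Establish when L appears. At four, eight and twelve weeks, stain for cleaved caspase-3 and count neurons independently of the viral reporter. Include Cre-injected wild-type mice to detect vector toxicity.

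2. Compare that onset with the onset of weight gain. Gain before degeneration can reflect signaling, but still mixes R with M.

3. Minimize M and L by replacement. Combine floxed γ2 with a Rosa26 lox-stop-lox copy and inject Cre in adulthood, since developmental replacement may allow compensation.

4. Confirm near-normal protein that is constant across four times of day, preserved inhibitory currents without a day–night difference, and survival through the last weighing.

5. Estimate the parameter as (mean gain after replacement − mean gain in matched controls) / weeks observed, and carry its uncertainty into the simulation.

If the model also distinguishes responsiveness from mean activity, clamp activity low with Kir2.1 and high with NaChBac. Check survival in both, and compare c-Fos after fasting and two hours of refeeding.

Using D instead could make the model predict that meal timing will reverse weight gain that actually came from missing neurons.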